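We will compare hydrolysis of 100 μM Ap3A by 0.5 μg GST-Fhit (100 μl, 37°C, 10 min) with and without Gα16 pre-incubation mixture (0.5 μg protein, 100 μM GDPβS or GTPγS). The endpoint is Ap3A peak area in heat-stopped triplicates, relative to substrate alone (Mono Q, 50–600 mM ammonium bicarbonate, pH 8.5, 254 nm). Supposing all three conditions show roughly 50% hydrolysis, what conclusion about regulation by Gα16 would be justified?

Hydrolysis will be calculated from the loss of Ap3A peak area relative to substrate alone. At roughly 50% conversion, there is room to see either stimulation or inhibition.

GDPβS and GTPγS also absorb at 254 nm, but overlap with AMP or ADP would not affect an endpoint based on Ap3A. Overlap with Ap3A itself would add area, making hydrolysis look lower than with Fhit alone, which contains no guanine nucleotide. To produce matching results, that extra area would have to be cancelled by stimulation of just the right size. This is particularly unlikely for activated Gα16, because the more highly charged GTPγS should elute after Ap3A. Agreement across all three conditions can therefore be taken at face value.

Comparing Fhit alone with the two mixtures tests whether adding Gα16 matters, while comparing GDPβS with GTPγS tests whether its nucleotide state matters. The spread of the triplicates will set how small a change could have been detected. Since 100 μM Ap3A is well above Fhit's low micromolar Km, the measurement mainly reflects turnover at near-saturating substrate.

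The justified conclusion will be that Gα16, whether pre-incubated with GDPβS or GTPγS, does not detectably stimulate or inhibit Ap3A hydrolysis by GST-Fhit at these protein and substrate concentrations.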